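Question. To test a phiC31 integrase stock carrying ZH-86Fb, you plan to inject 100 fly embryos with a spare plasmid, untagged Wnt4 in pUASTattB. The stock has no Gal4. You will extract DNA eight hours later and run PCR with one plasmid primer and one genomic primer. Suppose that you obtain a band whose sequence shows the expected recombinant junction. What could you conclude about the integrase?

Model answer. Free plasmid cannot explain the band, since one primer binds the genome and the product contains the junction.

The plan does put a potent product behind a switch that is only nominally off, and slight residual expression can have large effects. Untagged Wnt4 and several relatives in this vector can kill larvae or pupae without Gal4, probably through hsp70 promoter leak. Results for Wg vary between labs, so someone wanting stocks should choose an insulated backbone and check survival.

For that toxicity to spoil an experiment, however, the animals must be needed beyond embryogenesis. These are harvested at eight hours. They may well make some Wnt4, but it cannot create a recombinant junction. Conclude that the stock supplies active integrase, and run the test with the spare plasmid as planned.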